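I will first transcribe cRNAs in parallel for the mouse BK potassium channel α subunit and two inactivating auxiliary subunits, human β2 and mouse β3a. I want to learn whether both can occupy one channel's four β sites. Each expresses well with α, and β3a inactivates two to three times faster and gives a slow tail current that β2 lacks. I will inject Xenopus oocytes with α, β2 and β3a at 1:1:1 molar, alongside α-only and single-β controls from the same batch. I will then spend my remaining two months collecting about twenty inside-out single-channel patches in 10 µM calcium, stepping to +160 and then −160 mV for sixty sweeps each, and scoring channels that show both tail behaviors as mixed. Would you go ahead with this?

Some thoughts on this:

Equal moles of cRNA need not give equal amounts of assembled protein. Each transcript has to survive and be translated, and each product has to fold and find α. Good expression alone doesn't tell me how either β fares when the other competes for the same sites, and the single-β controls cannot reveal that.

How much imbalance could this tolerate? With four filled sites and random, equal incorporation, seven channels in eight would be mixed. At ten to one, about a third would be, which is still workable. At fifty to one, only about eight percent would be, and twenty patches would miss them all about one time in five. Vacant sites would worsen those odds. A negative result could then mean either exclusion or scarcity, with no time left to distinguish them.

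Once a mixed channel is in the patch, could faster β3a hide β2? In the worst case, three β3a domains, each three times faster, race one β2, which wins a tenth of the sweeps. That gives six expected events in sixty, and about a 0.2 percent chance of none. Sixty sweeps are enough.

Could a pure channel look mixed? A β3a channel that fails to inactivate could close quickly on repolarization, but the preceding trace would show it still open. Two different channels in one patch could also supply both tails, but at +160 mV in 10 µM calcium they should open together early in the step and reveal a double current level. Neither worries me much.

I would go ahead, with one precaution before committing the two months. Spend the first few days recording macropatches from the coinjected oocytes, comparing their slow-tail fraction with the single-β controls, and adjust the cRNA ratio until both subunits contribute substantially. I cannot predict whether 1:1:1 will be badly skewed, but I am fairly confident that twenty single channels at a verified ratio will answer the question.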